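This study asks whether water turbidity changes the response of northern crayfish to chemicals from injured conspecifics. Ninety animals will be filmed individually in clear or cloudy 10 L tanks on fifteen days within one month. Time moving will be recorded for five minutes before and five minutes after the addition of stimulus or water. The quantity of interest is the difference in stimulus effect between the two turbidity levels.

We will model (after − before)/before against stimulus, turbidity and their interaction. Daily donors would confound cue source with date, which no model could untangle. All cue will therefore come from one three-donor pool of wound rinse, frozen immediately at −20°C in daily aliquots, where it keeps for approximately a month. This also spares twelve animals. Aliquots will be thawed, diluted to one donor per liter, and delivered in 20 mL doses within 3.5 hours. Because reports on frozen cue conflict, we will verify that it scores below water and examine whether that gap narrows with date.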